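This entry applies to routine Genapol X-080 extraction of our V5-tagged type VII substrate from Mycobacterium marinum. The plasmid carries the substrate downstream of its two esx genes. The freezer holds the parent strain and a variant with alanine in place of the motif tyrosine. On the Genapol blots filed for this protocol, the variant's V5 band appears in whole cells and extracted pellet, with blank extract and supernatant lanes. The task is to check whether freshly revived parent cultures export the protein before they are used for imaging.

Reporting a V5 extract band by itself could mistake leakage or nonspecific extraction for export, so run an export-negative strain alongside it.

A motif mutant is unsuitable when it stops release into the medium but remains extractable. For an untested substrate with its own upstream esx pair, deleting the pair is therefore the first choice, although the evidence is limited. Here, the filed blots show that the motif variant is produced and is absent from the detergent extract itself. It is already validated for this protein and protocol. Use it as usual, with no new cloning.

1. Grow the parent and motif variant together under the standard conditions, because those are the conditions in which the control was validated.
2. Harvest equal amounts of cells, and save whole-cell and supernatant samples. These report production and release separately.
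3. Treat the remaining intact cells with Genapol X-080, keeping the concentration, time and temperature identical. Unequal treatment could create a false difference.
4. Centrifuge, and keep both extract and pellet, so that unextracted protein is accounted for.
5. Blot all four fractions for V5. The variant must contain enough protein for an empty extract to be informative. It need not contain more than the parent, since blocked substrates often fail to accumulate.
6. Probe a cytosolic marker such as GroEL2, because damaged cells can spill protein into the extract.
7. Probe endogenous PE_PGRS proteins to establish that extraction and general export worked in both strains.
8. Score the parent as exporting if its extract contains V5, the variant's extract and supernatant remain blank, and both markers behave properly. This pattern ties the signal to export.
9. Include immunostaining of intact bacteria in the imaging session, because extractable protein is not always accessible to antibodies.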